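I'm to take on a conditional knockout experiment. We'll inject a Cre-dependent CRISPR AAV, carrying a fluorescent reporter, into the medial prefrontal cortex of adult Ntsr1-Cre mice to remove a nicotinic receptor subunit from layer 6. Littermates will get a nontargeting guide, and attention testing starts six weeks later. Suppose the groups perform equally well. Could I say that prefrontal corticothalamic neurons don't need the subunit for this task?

The stock objection to a negative knockout is compensation during development, but we're editing in adults, so I can put that aside.

What bothers me more is that I'm trusting the mouse to deliver the edit to the right cells, in an area other than the ones where it was validated. A driver can be faithful to one cell type in one region and active in a different type elsewhere. An intervention that misses its intended cells then looks just like one that reaches them and has no effect.

In my case, layer 6 could keep every receptor it started with, however good the guide is. I'd be biased toward a null result, and I'd dismiss the subunit without having tested it.

And Ntsr1-Cre can miss prefrontal layer 6. With GN220, expression can be restricted to relatively few layer 5a neurons that densely innervate the accumbens. With a line listed as GN209, it can be mostly in layer 6 corticothalamic neurons. Since labs get different answers and the founder explanation is untested, paperwork alone won't tell me what ours does.

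I'll confirm the line, then inject a few mice before committing the cohort. I'll immunostain the reporter and count cells in the FoxP2 band, which is layer 6, and in the gap between calbindin and Ctip2, which is layer 5a. An axon-filling reporter will let me examine accumbens and mediodorsal thalamus in the same brains. If layer 6 is poorly covered, I'll pilot FoxP2-Cre instead. I'll interpret a null only once I've shown that layer 6 cells carry the construct and have lost the subunit.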